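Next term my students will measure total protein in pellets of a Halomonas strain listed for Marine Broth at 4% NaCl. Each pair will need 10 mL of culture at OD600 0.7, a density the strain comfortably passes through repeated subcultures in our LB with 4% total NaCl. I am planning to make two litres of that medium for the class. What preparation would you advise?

The telling detail is that repeated subcultures in your 4% LB already supply enough cells. Roughly a fifth of Halomonas strains fail in LB at their recommended salt, mostly those listed at 5% or under, and 8% NaCl rescues about three quarters of those low-salt failures. Yours has no failure to rescue.

For two litres, use 20 g tryptone, 10 g yeast extract and 80 g total NaCl. Inoculate from a growing culture at OD600 0.05, incubate as usual and harvest at 0.7. Keep the class on your 4% recipe.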